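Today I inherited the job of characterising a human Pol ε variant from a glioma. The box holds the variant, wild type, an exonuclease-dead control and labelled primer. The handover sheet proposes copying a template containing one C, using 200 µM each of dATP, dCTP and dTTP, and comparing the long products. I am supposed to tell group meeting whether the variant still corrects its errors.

What would a result resembling wild type tell me? On this template, it would tell me very little. Wild type itself readily puts A opposite C and continues, so I expect it to look much like the dead control. I need a position where losing proofreading changes the answer.

I will therefore order templates with just one A, G or T, and drop dTTP, dCTP or dATP to match. Merely lowering the nucleotides is tempting, but physiological levels can blur the difference at every base. I am keeping 200 µM.

After balancing polymerase activities with all four dNTPs, I will use a 300-fold DNA excess to limit second attempts at stalled strands. I need samples each minute for four minutes at 37 °C. My readout is 100 × full-length / (full-length + stalled), with untouched primer left out. I can average it provided it stays flat while product grows and primer remains plentiful.

Labs disagree on how general the C effect is, so my first gel will check both controls on all four templates.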